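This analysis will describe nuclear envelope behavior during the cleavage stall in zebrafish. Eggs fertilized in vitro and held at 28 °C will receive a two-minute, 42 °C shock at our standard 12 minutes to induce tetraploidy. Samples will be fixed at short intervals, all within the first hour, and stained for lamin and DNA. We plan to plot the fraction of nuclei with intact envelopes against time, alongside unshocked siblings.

Shock timing needs attention when embryos must go on to develop well. Among those that stall and resume normal cleavage, more look normal at one day after a shock at 18 minutes, which makes a comparison of yield per egg worthwhile. Here every embryo is fixed within an hour, and the nuclear envelope keeps cycling after a shock at either time. Later health cannot affect this readout. We will retain the 12-minute start, score envelopes blind to treatment, and plot the two time courses with clutch as the replicate.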